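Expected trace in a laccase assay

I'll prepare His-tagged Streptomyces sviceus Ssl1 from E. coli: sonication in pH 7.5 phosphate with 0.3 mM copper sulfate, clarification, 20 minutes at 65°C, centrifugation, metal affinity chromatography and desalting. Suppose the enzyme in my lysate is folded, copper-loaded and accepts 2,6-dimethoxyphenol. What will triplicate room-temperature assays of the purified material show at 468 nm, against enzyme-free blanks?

My first question is whether an enzyme that starts out active survives 20 minutes at 65°C, given that its source is a mesophile. Ssl1 is a small, two-domain Streptomyces laccase, and these compact, copper-stabilised trimers generally tolerate temperatures far above those at which their hosts grow. To erase the signal, heating would need to inactivate it with a half-life of a few minutes or less. I think that unlikely, and even losing half the activity would only halve the slope.

Next I ask what the sample contains that the blank lacks, apart from enzyme. Free copper can promote phenol oxidation, and an enzyme-free blank wouldn't cancel that. But the initial 0.3 mM is followed by column washing, desalting and dilution into the assay, which should leave roughly micromolar levels at most. That is too little to rival the laccase. Spontaneous oxidation of dimethoxyphenol increases at alkaline pH, but it should cancel when sample and blank share the same buffer, substrate and timing.

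I therefore expect all three assays to turn yellow-orange, with absorbance at 468 nm rising clearly above the blanks as oxidised dimethoxyphenol couples to form coerulignone. The traces should be approximately linear early on, then bend as substrate or oxygen is consumed, while the blanks stay flat or drift up slightly. The actual slope depends on enzyme loading and assay pH, with mildly alkaline conditions favouring this substrate, and I would take the early blank-subtracted slope as the activity.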